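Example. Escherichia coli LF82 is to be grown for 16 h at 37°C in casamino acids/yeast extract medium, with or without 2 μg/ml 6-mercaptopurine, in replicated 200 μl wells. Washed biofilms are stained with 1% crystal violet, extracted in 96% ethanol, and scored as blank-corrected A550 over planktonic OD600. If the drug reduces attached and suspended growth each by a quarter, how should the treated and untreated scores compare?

Your score is stain retained per unit of suspended growth, so a shared reduction cancels provided both readings track their biomass proportionally. The thing to check is whether treatment disturbs either conversion.

One possibility is that the readings have different offsets or linear ranges. Your blank correction removes dye bound to the plastic, and the medium blank should come off OD600 too. Even if it didn't, the effect would be small: with an illustrative culture OD of 0.8 and a blank of 0.04, the denominator would fall to 76% instead of 75%, shifting the score by under 2%. Compression at high turbidity could matter more, but if a true 25% fall read as 20%, the score would still drop only about 6%. Diluting any dense cultures or very dark extracts takes care of this. Incomplete ethanol extraction and washing losses also cancel as long as they remove similar fractions, which is reasonable for biofilms differing this modestly.

The other possibility is that the drug changes signal per cell. Mercaptopurine absorbs in the ultraviolet, so at 2 μg/ml it contributes essentially nothing at 550 or 600 nm. Crystal violet does stain matrix as well as cells, and turbidity depends on cell shape, so a selective change in either could move the ratio. That would be an additional drug effect, however, and nothing in your supposition of equal reductions calls for it.

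The treated and untreated scores should be about the same, because 0.75 divided by 0.75 is 1. For example, 1.2/0.8 and 0.9/0.6 both give 1.5. Report the two component readings alongside the score: there is a quarter less biofilm in the treated wells, but the unchanged ratio indicates no preferential inhibition of biofilm formation beyond the effect on growth.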